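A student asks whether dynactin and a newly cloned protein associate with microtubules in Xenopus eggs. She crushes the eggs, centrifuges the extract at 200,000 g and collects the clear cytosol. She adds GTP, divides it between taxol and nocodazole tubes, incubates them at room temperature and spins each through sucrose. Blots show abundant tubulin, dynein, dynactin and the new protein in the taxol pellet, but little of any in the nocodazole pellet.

**Take the loss with nocodazole as evidence of microtubule association. Question 1: Why is that the right reading here?**

The relevant difference between the tubes is whether microtubules formed. Interpretation becomes harder when intact cells are treated and then extracted on their dish, because the residue includes nuclei. Nocodazole can then increase retained dynein, dynactin, BICD2 and LIS1, apparently through recruitment to the nuclear envelope, even as tubulin disappears. This student added the drugs to high-speed cytosol, which contains no nuclei. That destination is absent, so dynein is a reasonable positive control, and she has no need to search for nuclear rim staining.

**Question 2: How should she turn the blots into a measurement?**

She should start with equal volumes of the same cytosol and match the solvent in both tubes. After the spin, she should save each supernatant, rinse the cushion surface, remove the cushion and dissolve the pellet in the starting volume. She should then blot equal volumes of each fraction alongside the input, avoiding saturated bands.

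For each protein, the sedimented fraction is P/(P + S), where P and S are the pellet and supernatant signals. Their sum should roughly match the input. Once tubulin confirms that polymer formed with taxol and was scarce with nocodazole, she can subtract the nocodazole fraction from the taxol fraction. This estimates microtubule-dependent sedimentation. Finally, she should repeat the work with separate batches of eggs.

**Question 3: What may she conclude if the difference is reproducible?**

She may conclude that dynactin and the new protein associate with microtubules in egg cytosol. Aggregation unrelated to microtubules would be expected to put them in both pellets. She cannot yet say that either binds directly, since a partner could carry it down. Nor would absence from the pellet rule out some other protein, because weak binders can be lost in the cushion.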